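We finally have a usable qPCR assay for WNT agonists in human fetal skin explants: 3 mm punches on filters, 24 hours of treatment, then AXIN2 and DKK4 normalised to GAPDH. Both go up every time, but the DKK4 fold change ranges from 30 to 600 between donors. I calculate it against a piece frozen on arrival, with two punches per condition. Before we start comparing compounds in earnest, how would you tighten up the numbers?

I'd first change the calibrator to vehicle-treated punches from the same donor, cultured alongside for 24 hours. The frozen piece mixes drug response with the effects of transport, wounding and culture. DKK4 is barely expressed in uncultured human fetal skin, even with placodes present, and culture alone can raise it a little. Much of your spread therefore probably comes from dividing by a trace baseline, since 30-fold versus 600-fold is only about 4.3 cycles.

1. Plot your existing baseline and treated delta Ct values separately. If treated values agree while baselines scatter, the denominator is the problem. Where baseline Cts exceed roughly 33 to 35, as they may even with vehicle, use more cDNA or report treated delta Ct without a fold change.
2. Include a reference agonist for every donor, such as CHIR99021 at around 5 to 10 µM, after a pilot titration. Express each compound relative to that response, and match DMSO throughout, ideally at 0.1% or less.
3. Use three or four punches per condition, randomised across one body site and extracted separately. Keep age and time to culture as consistent as possible, because follicle stage and tissue health can both shift the response.
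4. Replace GAPDH alone with the geometric mean of two or three references. TBP, RPLP0 and PPIA are reasonable candidates, once you have checked that they hold steady with treatment.
5. Confirm 90 to 110% efficiency with a dilution series of induced cDNA, and include no-RT controls, since a little genomic DNA can distort a low baseline.
6. Do the statistics on delta Ct, paired within donor, with donors as your n. Five or six is a sensible start.

I'd rank compounds mainly on AXIN2, whose baseline is easier to measure, and use DKK4 as supporting evidence of an epidermal response. If treated DKK4 still scatters, check KRT14 to see whether the punches differ in epidermal content.

When tissue is tight, test fewer compounds per donor and keep both controls. Finding dose ranges in a TCF/LEF reporter cell line first will save punches, though explants may need higher concentrations.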